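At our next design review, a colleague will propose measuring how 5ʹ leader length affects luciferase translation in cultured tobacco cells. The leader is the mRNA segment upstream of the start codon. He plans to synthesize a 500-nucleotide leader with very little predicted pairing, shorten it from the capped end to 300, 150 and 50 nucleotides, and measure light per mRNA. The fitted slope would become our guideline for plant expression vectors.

The review should ask for different constructs, because every truncation alters both the leader's content and the sequence at the cap. In a budding yeast reporter, this approach yields a roughly eightfold fall in translation from 50 to 500 nucleotides. Excluding known repressive cytosine-rich motifs while fixing the cap end leaves about twofold. If tobacco is similarly sensitive to design, his guideline would mistake one sequence's behavior for a length rule.

He should hold the first 50 nucleotides and the start codon context constant, filling the interval with minimally folded sequence free of upstream start codons. He should then compare two independently designed 500-nucleotide leaders sharing only those ends, without presuming that plants respond to the yeast motifs.

"Can you promise that will clean things up in tobacco?" he might ask.

No, the improvement is known in yeast, and tobacco could react to other features. The second leader gives him a way to catch that. He should build both, redesign if light per mRNA differs, and, if it matches, vary any shared composition bias at constant length before writing the guideline.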